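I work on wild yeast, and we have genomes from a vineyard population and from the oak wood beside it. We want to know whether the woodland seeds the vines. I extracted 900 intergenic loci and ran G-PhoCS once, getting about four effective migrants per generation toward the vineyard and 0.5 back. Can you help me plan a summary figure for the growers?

Hold off on drawing an arrow. With Nm above approximately 1, G-PhoCS may reverse the direction or change its strength on a rerun, likely because the populations are almost one gene pool. Run at least three differently seeded chains and display each one's Nm (scaled migration rate × recipient θ / 4). That boundary is approximate, so also repeatedly analyse simulations resembling your yeast data, with known one-way and symmetric flow. An arrow needs consistent chains and correct recovery of both scenarios. Failing that, caption the figure "Extensive gene flow, direction undetermined."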